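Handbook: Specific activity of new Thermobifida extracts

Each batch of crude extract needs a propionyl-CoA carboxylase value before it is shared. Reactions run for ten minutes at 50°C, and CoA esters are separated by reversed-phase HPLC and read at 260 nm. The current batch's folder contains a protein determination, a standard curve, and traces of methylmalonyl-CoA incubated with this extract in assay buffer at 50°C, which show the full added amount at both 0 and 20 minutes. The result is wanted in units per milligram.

A thioester peak understates activity when hot extract hydrolyzes the product during the assay. In that event, the carbon must be sought in free methylmalonate, which does not show at 260 nm. This batch, however, left added methylmalonyl-CoA intact at assay temperature for twice the reaction time. Direct HPLC is therefore adequate.

1. Prepare 100 mM Tris, pH 7.8, with 40 mM ordinary bicarbonate and 5 mM each of ATP, MgCl₂ and dithioerythritol. Set the pH at 50°C, because Tris shifts with temperature.
2. Add extract at no more than the concentration used for the traces on file, so that their evidence of stability applies. Warm briefly in capped tubes to limit carbon dioxide loss.
3. Start with 1 mM propionyl-CoA. Run one control without ATP and another without propionyl-CoA to reveal background peaks.
4. Withdraw samples at 0, 2, 5 and 10 minutes into ice-cold dilute acid. Several points let you see whether the rate is constant.
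5. Spin out the protein to protect the column, and keep the supernatants cold until injection.
6. Identify methylmalonyl-CoA by the standard's retention time. Convert its area to micromoles in the whole reaction, allowing for dilution by the quench.
7. Fit the linear part of the time course and subtract the slope of the control lacking ATP. If the curve bends early, repeat with less extract, because substrate depletion lowers the apparent rate.
8. Divide micromoles per minute by the milligrams of protein in the reaction. Report this as units per milligram at 50°C.
9. If no peak appears, test the reagents with a known active preparation, then review how the cells were grown and broken. Product loss has been excluded for this batch, so the explanation lies elsewhere.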